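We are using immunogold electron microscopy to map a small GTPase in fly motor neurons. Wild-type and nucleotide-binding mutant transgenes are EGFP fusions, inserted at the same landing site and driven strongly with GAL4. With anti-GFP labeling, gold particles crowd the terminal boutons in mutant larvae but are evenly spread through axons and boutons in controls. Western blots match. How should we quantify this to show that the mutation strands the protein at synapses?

Gold counts locate the fusion, including any held there by EGFP's weak self-association. A bouton may concentrate the mutant enough for this while the control stays dilute, despite matching blots.

Make both transgenes with the unrelated monomer mCherry, retaining the landing site, driver, linker and tag position. Verify similar expression and wild-type function. Label all four genotypes, then compare background-corrected gold density in boutons relative to axons across larvae. Claim synaptic accumulation only if it holds with both tags. If they conflict, label the untagged mutant with an antibody against the GTPase.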